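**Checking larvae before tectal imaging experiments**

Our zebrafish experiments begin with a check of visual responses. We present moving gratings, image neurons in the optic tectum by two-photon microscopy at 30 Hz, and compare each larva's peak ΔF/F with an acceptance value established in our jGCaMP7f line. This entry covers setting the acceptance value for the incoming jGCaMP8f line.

Stronger single-spike signals do not guarantee larger grating peaks, partly because 30 Hz sampling misses brief transients. In mouse cortex, jGCaMP8f gives roughly 0.4 times the jGCaMP7f peak (jGCaMP8m 0.85, jGCaMP8s 1.9).

1. Suspend the old acceptance value, because it could reject healthy larvae.
2. Image healthy larvae from both lines with identical stimuli, frame rate and analysis, because mouse ratios may not hold in fish.
3. Multiply the old benchmark by your measured new-to-old ratio to obtain the expected centre.
4. Set limits from individual healthy jGCaMP8f larvae, because a ratio gives no spread.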